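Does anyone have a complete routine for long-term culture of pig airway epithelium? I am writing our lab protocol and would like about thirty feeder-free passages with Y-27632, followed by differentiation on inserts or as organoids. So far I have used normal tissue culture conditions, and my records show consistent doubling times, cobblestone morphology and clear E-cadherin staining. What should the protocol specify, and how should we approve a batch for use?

Best answer: Above all, specify two atmospheres, with 2% O₂ for expansion and ambient oxygen for differentiation.

Normal tissue culture conditions expose the cells to near-atmospheric oxygen throughout. By about passage 30, such cells can still cover an insert, but the sheet almost always comes away within a couple of weeks at air-liquid interface, and organoids break up too. Neither hypoxia nor Y-27632 during differentiation reverses this. Everything in your records looks alike at either expansion oxygen level, so none of it can approve a batch.

For expansion, start fresh isolates directly in humidified 2% O₂, 5% CO₂ and balance nitrogen at 37 °C. Coat vessels with collagen I. Use three parts DMEM to one part F12, adding 10% serum, standard cFAD supplements and 10 µM Y-27632. Do not assume a serum-free substitute will sustain growth. Cultures may look heterogeneous until passages 10 to 13. Cryopreserve some every few passages.

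For differentiation, put 200,000 cells/cm² on inserts and let them become confluent over two to four days. Then leave the top exposed and place differentiation medium in the lower chamber. Use ambient oxygen and continue Y-27632, since withdrawing it usually leaves late-passage layers leaky.

For approval, run inserts from every donor at the passage people will use, both with and without inhibitor, for a minimum of three weeks. Subtract blank ohms from sample ohms and multiply by membrane area. A sound barrier can remain over 1,000 Ω·cm². Reject batches that detach or return to baseline despite the inhibitor, which usually shows by day 14. Assess cilia and mucins with separate stains, allowing for reduced differentiation with age.

Note in the protocol that this comes from one group's limited experience with cells from below the trachea. The best oxygen level is unknown, tracheal cells are untested, and human or feeder-supported cultures need their own side-by-side check.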